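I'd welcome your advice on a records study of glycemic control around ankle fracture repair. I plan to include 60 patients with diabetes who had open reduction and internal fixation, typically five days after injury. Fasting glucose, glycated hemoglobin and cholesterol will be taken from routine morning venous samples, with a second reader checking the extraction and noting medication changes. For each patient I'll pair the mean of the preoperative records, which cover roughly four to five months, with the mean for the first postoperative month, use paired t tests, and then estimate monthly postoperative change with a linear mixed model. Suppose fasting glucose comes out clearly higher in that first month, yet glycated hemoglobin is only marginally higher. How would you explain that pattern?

Glycated hemoglobin forms slowly as glucose attaches to hemoglobin in red cells, which circulate for about 120 days. After a sustained rise in glucose, it takes roughly a month to move halfway to its new level and about three months to get close to it. Fasting glucose describes the morning of the sample and can respond within hours.

The most likely explanation for your pattern is therefore a recent rise in glucose that glycated hemoglobin has only begun to register. Pain, inflammation and stress hormones increase hepatic glucose output and insulin resistance, and weeks of restricted weight bearing reduce glucose uptake by muscle. Samples spread across the first month would be taken about two weeks after surgery on average, when perhaps a quarter to a third of the eventual response has appeared. As a rough illustration, a sustained 30 mg/dL rise in mean glucose would eventually add about one percentage point, but only about 0.3 by then. A brief surge would add less.

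Blood loss can lower glycated hemoglobin by bringing younger red cells into circulation, but isolated ankle fixation usually loses too little for that to be an important explanation.

Your mixed model can help distinguish a transient disturbance from a lasting one. Enter month as a categorical term, because a single slope could hide a rise and fall. If the disturbance is brief, fasting glucose should return toward baseline while glycated hemoglobin shows only a small, delayed bump. If it persists, glycated hemoglobin should climb through months two and three. Your medication notes will help show whether any recovery followed stronger treatment.

I would report the two paired differences with confidence intervals and describe the result as an early worsening of fasting glycemia after fracture and repair, with the later months establishing how long it lasts.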